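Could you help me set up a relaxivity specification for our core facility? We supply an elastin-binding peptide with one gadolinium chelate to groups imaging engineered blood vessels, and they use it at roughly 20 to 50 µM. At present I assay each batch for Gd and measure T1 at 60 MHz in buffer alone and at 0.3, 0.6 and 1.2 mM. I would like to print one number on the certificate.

Find out first whether one number describes your product. Some peptide chelates seem to stick together as concentration increases, and the slower rotation can raise r1 about twofold over a hundredfold range. Your three standards could form a convincing line yet promise more relaxivity than your users will get. The evidence is indirect and comes from a small set of probes, so test yours as follows.

Widen the series to 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, provided everything dissolves. Run several independent blanks and low standards, since a slightly wrong background distorts that end most.

Next, convert every reading separately using r1 = [1/T1(solution) − 1/T1(buffer)]/c, in seconds and millimolar. Chart the results against log c, including their errors.

If the chart is horizontal, certify the usual slope. If it trends upward, include the curve and certify the value measured at 20 to 50 µM, with its exact concentration. Compare future batches at that same concentration. Also print the buffer, field and temperature, and state that elastin-bound relaxivity may differ.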